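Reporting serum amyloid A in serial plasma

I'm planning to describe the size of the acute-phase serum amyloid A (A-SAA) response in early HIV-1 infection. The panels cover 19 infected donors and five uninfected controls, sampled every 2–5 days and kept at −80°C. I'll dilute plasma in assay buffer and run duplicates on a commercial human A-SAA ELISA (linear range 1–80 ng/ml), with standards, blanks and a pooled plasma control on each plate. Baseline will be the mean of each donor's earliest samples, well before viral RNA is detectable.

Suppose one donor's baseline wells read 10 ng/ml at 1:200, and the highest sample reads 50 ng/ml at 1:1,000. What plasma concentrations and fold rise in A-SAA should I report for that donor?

Let's start by undoing the dilutions. At baseline we have 10 ng/ml × 200 = 2 µg/ml, and in the highest sample we have 50 ng/ml × 1,000 = 50 µg/ml. Both readings sit inside the linear range, and 2 µg/ml is an ordinary healthy level.

Could the antibodies also be seeing constitutive SAA? It circulates at roughly 50 µg/ml and changes little with inflammation, so it would add a steady background and shrink our ratio. If we had 1% cross-reactivity, it would contribute 0.5 µg/ml, making the true rise about 33-fold instead of 25-fold. We would need about 2% to hide a rise twice as large. But the two proteins share only about half their sequence, and antibodies selected for A-SAA should discriminate well. At 0.1%, the ratio barely moves. Our low baseline also rules out extensive cross-reaction, so the kit's specificity data should be enough reassurance.

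Next, could the assay be saturating? At 1:1,000, our ceiling is 80 µg/ml, which another donor might exceed. This sample is below it, though, and in a washed sandwich assay excess antigen gives an off-scale signal that we would notice. Both dilutions also leave 0.5% plasma or less, so a large difference in matrix interference is unlikely.

Finally, we can set the sampling interval against the biology. A-SAA can rise within a day and fall substantially over the next few, so bleeds 2–5 days apart may miss the summit. That affects what we call the highest value, although the measurement itself holds.

For this donor, we report a baseline of 2 µg/ml and a highest observed concentration of 50 µg/ml, which is a 25-fold rise.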